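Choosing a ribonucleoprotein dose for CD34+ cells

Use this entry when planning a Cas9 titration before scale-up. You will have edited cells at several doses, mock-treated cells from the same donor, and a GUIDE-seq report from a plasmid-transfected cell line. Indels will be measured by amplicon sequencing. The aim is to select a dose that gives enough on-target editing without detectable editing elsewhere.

Most people would start by plotting indels at the GUIDE-seq hits against dose. Those curves can stay at background in CD34+ cells while sites absent from the report are being edited, so an unsuitable dose would pass.

1. Run a genome-wide homology search, such as COSMID with up to three mismatches in the 19 bases next to the PAM. Prediction can supply edited sites that the cell-line assay misses.
2. Put every predicted and discovered site on the panel. Neither a clean cell-line result nor a few clean top candidates justifies shortening it.
3. Deep-sequence replicate CD34+ samples at each candidate dose. Depth matters because real edits can lie below 1%.
4. Score reproducible increases over the donor's mock, site by site, because background differs between loci.
5. If every effective dose edits an off-target site, repeat the titration with high-fidelity Cas9, which reduces such cutting. Recheck on-target performance along with the panel.
6. Take forward the lowest dose that meets the on-target requirement with no detectable off-target indels across the combined panel.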